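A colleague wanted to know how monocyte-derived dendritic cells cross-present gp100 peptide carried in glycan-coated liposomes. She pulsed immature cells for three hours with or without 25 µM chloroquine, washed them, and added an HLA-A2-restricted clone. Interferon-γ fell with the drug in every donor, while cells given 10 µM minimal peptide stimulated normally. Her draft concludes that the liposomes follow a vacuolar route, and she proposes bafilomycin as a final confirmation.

The draft establishes chloroquine sensitivity, but it does not yet establish a route. This exposure can decrease HLA-A2 on the cell surface, and 10 µM peptide is probably too strong a stimulus to reveal the decrease. Such an artifact could recur in every donor, and bafilomycin would need the same scrutiny.

The most valuable addition is an HLA-A2 stain on identically treated cells. She should express background-corrected intensity as a fraction of vehicle, donor by donor, since it is not known how general the loss is. She should also repeat the control at a peptide dose that matches the liposome response. If both hold, the confound is unlikely. If HLA-A2 declines, she must say that reduced processing and reduced MHC-I are indistinguishable here.

Her conclusion also covers only immature cells. I recommend 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, starting 30 minutes before the pulse, with and without 100 ng/ml LPS given with the liposomes. Concurrent TLR4 activation can introduce a proteasome requirement, so each arm needs its own conclusion, drawn from drugs that leave HLA-A2 and viability intact.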